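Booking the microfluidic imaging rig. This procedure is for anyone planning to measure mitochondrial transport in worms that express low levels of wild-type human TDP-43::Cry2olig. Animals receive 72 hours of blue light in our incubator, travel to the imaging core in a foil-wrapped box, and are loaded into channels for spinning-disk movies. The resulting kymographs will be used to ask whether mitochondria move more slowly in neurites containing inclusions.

1. End illumination as your booking begins, and complete all movies within six hours, including travel. Time under foil counts as darkness. In C. elegans neurites, these inclusions survive six dark hours but are lost by around twelve. Expect that on a chip too, until you have checked.

2. Do not justify an overnight wait with photobleaching. A spot that fails to recover in one minute can still fade over hours.

3. Measure inclusion lifetime in your strain on this rig, as findings vary from lab to lab. Count along a set length of intact neurite at 0, 6, 12 and 24 hours and at the session's planned end. Keep settings identical, and use unilluminated siblings of the same age for background.

4. Load fresh animals for every count. Blue excitation can switch Cry2olig back on and distort later readings.

5. Let the counts set the booking. Accept a delayed slot only if they remain well above background through its end. Otherwise, reserve one that finishes before they start falling.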